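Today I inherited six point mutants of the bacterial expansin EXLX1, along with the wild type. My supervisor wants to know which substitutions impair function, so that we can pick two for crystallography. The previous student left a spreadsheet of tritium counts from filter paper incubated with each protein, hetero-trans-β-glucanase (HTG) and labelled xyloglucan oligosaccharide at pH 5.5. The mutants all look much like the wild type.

The natural first move would be to divide each mutant's counts by the wild type's and call the substitutions harmless. But pH 5.5 is HTG's optimum, where even healthy expansin barely stimulates it. A dead mutant would pass that test.

I need a gap between wild type and buffer before I can rank anything. I will compare those two in triplicate at pH 4.5, 5.5, 6 and 6.8, subtract inactive-HTG blanks and calculate R = wild-type counts / buffer counts. I will keep the pH giving the largest reproducible R with counts well clear of background. I expect 4.5 to win and 6–6.8 to be middling, though the evidence is slim enough that I must look.

Every tube gets 0.33 mg/ml bovine serum albumin. Otherwise a useless mutant might score simply by keeping HTG from sticking to the paper. Real stimulation should withstand extra albumin.

Then I will read each mutant against a wild-type dose curve run alongside, because half the stimulation need not mean half the activity. The crystallography choice can wait for that.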